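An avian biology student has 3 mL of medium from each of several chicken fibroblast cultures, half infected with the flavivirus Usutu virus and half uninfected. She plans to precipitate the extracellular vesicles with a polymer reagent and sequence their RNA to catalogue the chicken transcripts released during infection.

**What else will precipitate?**

Virions will, carrying RNA that RNase alone cannot reach.

**What should she do first?**

She should add RNase A (1 U/mL) to all clarified media, including controls, heat at 56°C for one hour, spin at 3,000 × g for 15 minutes at 4°C, and precipitate the supernatant. Virions break more readily than vesicles, which keep shielding their RNA.

**Would heating alone suffice?**

No, it removes infectivity but leaves traces of viral RNA. Even the combination needs piloting for Usutu, by plaque assay, RT-PCR and vesicle checks.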